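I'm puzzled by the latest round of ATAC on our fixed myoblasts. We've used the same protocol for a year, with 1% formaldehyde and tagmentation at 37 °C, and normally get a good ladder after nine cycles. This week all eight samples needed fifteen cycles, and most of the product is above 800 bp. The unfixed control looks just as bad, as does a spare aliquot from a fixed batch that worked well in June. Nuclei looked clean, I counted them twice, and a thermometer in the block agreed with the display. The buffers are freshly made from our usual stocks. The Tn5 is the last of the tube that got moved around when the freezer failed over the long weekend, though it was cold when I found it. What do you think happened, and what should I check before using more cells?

Most likely the Tn5 lost activity during the freezer failure. Long fragments and six extra cycles point to under-tagmentation, and the unfixed control and June aliquot failing too argue against fixation or this batch of cells. The tube could easily have warmed and cooled again before you found it.

The runner-up is a mistake in the fresh tagmentation buffer, especially the magnesium. You can separate the two without using cells:

- Set up four reactions, each with about 50 ng of purified genomic DNA, crossing suspect and new Tn5 with your current and known-good buffer. Include a no-enzyme control.
- Incubate for 10 minutes at 55 °C, strip the Tn5 with SDS or a column cleanup, and run on a gel or TapeStation. Active enzyme should give a smear mostly below 1 kb.
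- If the DNA stays long with the old enzyme in both buffers, discard that tube. If failure follows the buffer, remake it, checking for 5 mM final magnesium in the usual recipe.

If everything cuts well, check the lysis detergents, particularly digitonin, and any PCR reagents from that freezer.

Confirm the fix on one spare aliquot, looking for your ladder at nine cycles. I'd remake the eight libraries rather than sequence them, since their complexity will probably be poor and they won't compare well with earlier batches.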